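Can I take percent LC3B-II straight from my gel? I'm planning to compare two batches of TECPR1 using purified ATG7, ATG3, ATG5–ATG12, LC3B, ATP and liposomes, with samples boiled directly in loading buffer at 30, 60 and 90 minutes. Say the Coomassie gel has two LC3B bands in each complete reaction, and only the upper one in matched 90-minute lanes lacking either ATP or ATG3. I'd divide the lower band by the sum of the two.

**Best answer:** Yes, that calculation is right for your gel. Band shift overestimates lipidation in TECPR1 reactions when a soluble form of LC3B, which needs ATG7 and ATP but not ATG3, runs on top of LC3B-II. That form would appear as a lower band in a reaction lacking ATG3. Your matched lane has no such band, even at your longest time point, so you have no need to separate the liposomes first. Calculate 100 × lower band / (upper band + lower band) for each lane, and compare the two batches' time courses.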